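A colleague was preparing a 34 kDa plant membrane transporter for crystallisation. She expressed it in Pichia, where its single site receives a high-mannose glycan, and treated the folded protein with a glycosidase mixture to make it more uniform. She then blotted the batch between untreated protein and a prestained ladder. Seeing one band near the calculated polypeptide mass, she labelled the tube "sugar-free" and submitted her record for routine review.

The blot shows a loss of material, but it does not establish that the last sugar has gone. A ladder is too crude a reference, particularly for membrane proteins, which often migrate anomalously.

She should make two standards from denatured starting protein. Complete Endo H digestion leaves a single GlcNAc, and complete PNGase F digestion leaves none. If boiling aggregates the transporter, she can try 1% SDS at room temperature, adding nonionic detergent before PNGase F to protect the enzyme.

The essential step is to run these standards side by side as narrow bands of comparable strength, with her batch bordering the PNGase F lane. They differ by only 0.2 kDa, yet the Endo H band can sit discernibly higher. This rests on narrow evidence, so she must see it repeatedly with her transporter.

If she does, a batch level with the lower standard supports her label, and a higher one suggests leftover sugar. If the standards coincide, she needs mass spectrometry. Simply redigesting the batch and seeing no change would prove little, since PNGase F does not efficiently remove lone GlcNAc stubs.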